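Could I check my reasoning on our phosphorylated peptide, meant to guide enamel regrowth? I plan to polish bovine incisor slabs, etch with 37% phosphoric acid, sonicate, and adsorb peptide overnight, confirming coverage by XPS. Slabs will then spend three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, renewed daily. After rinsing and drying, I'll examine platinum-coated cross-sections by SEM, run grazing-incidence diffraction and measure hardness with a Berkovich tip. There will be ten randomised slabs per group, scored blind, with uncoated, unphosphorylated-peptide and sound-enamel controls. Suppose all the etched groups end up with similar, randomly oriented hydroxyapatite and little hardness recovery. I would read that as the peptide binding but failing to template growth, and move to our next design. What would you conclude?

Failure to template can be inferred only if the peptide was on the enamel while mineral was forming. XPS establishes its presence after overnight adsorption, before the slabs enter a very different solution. Phosphorylated peptides generally grip apatite well, so wholesale loss is not the first suspect. The larger question is whether that solution lets the surface control where mineral forms. At 2.58 mM calcium, 1.55 mM phosphate and pH 7.6, with no stabiliser listed, it is strongly supersaturated with respect to apatite. Mineral is likely to precipitate spontaneously and accumulate on every slab, consuming ions and burying the thin coating. Each renewal supplies another batch. The result would be soft, randomly oriented hydroxyapatite even with a capable peptide.

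The planned controls would not expose this. Uncoated and unphosphorylated-peptide slabs share the bath and would collect the same deposit. Sound enamel shows what good structure looks like, but not that this medium can grow it. XPS confirms only binding, while replication and blinding would simply make the misleading similarity more convincing.

That outcome would leave templating untested, so the design should be kept. Repeat the same groups, with ten slabs each, in a slower-depositing artificial saliva at 37 °C, renewed daily for about six days to give slower growth time to show. First incubate that medium without enamel for 24 hours, and lower its calcium and phosphate if turbidity at 405 nm rises or sediment appears. Judge the peptide by whether it then gives aligned crystals continuous with the enamel and better hardness recovery than the controls.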